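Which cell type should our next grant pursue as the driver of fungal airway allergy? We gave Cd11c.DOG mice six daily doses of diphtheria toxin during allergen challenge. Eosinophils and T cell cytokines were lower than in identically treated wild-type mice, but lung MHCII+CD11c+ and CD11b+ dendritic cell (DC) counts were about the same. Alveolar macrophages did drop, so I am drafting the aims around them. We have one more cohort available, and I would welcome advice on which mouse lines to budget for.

The detail that matters is that you dosed repeatedly while the lungs were inflamed. In that setting, CD64+ inflammatory DCs can overshoot control numbers and conceal a loss of conventional DCs in both of your gates. Your counts therefore cannot rule DCs out. Use the remaining cohort to settle this before choosing aims.

1. Stain for XCR1, CD11b, Mgl2, CD64 and CD26 alongside your existing markers. Define macrophages by combined markers so that CD64+ DCs stay in the analysis.

2. Identify XCR1+ cDC1s. Within CD11b+ DCs, distinguish CD26-low CD64+ inflammatory cells from CD26-high cDC2s, and resolve the Mgl2+ fraction of the latter. Place gates using challenged controls, as weak Mgl2 on inflammatory DCs can blur the boundary.

3. Display numbers and proportions for every subset with the totals. Compute 1 − (mean Cd11c.DOG count / mean wild-type count), again giving both groups allergen and toxin. Loss of cDC1s and Mgl2+ cDC2s means depletion was effective, however flat the totals are.

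4. Reconcile each parent gate by summing the changes in its mutually exclusive subsets and unclassified remainder. Look for inflammatory gains balancing conventional losses. This pattern is documented only for one strain, model and time point, so your own sums matter.

5. Verify toxin activity through falling cDC1s, plasmacytoid DCs and alveolar macrophages. Persistence suggests a depletion problem, although interstitial macrophages may be spared.

If conventional subsets fell, your mice have both altered DC composition and fewer alveolar macrophages, and this strain cannot tell you which reduced the allergy. Budget for Mgl2-DTR mice to test Mgl2+ cDC2s, Batf3-deficient mice for cDC1s and Bdca2-DTR mice for plasmacytoid DCs.

Include draining lymph nodes in those aims, because untargeted lung populations may dwindle as disease subsides. Use T cell IL-17 as your type 17 endpoint, since the toxin itself produces neutrophilia in Cd11c.DOG animals.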